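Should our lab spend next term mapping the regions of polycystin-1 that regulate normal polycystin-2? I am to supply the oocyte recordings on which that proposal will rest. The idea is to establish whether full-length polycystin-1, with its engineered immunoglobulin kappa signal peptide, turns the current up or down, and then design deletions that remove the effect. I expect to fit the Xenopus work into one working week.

The direction of the effect will shape every deletion, so I must get it from the channel we actually care about. That rules out my timetable. Between days 3 and 5, wild-type polycystin-2 will look dead, although the same injection gives current on day 7.

Reaching for the constitutively open F604P mutant could have us spend a term hunting an inhibitory region. Its inward current falls with polycystin-1, while wild-type current rises about twofold. The mutation is the likeliest reason, but the unequal doses keep that from being certain.

I need 90 ng of wild-type mRNA in each oocyte, with polycystin-1 added in half, followed by seven days of continuous shaking. Alongside them I'll keep spares, water-injected cells, and cells given dominant-negative D643K and wild-type mRNA in equal amounts. Under two-electrode clamp, I'll count a current as polycystin-2 only when it is larger than in water controls of that age and D643K knocks it down.

The deletion primers can wait until I have the day-7 wild-type comparison.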